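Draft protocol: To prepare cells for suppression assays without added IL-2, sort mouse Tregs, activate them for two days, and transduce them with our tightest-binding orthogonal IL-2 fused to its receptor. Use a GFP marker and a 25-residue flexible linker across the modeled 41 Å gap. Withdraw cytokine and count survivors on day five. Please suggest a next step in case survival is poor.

Comments: A tether that cannot reach is the natural first thought, but 25 flexible residues comfortably span this gap.

The less obvious issue is that the strongest available binder is given uninterrupted access to its own receptor. Bound receptors are often taken in and broken down, so this arrangement probably depletes them as fast as they appear, though direct evidence is lacking. Your chosen IL-2 might then deliver hardly any STAT5 signal, and adjusting only the linker could leave you with a string of failures and no cells to assay.

A variant that disappoints as a soluble protein can keep these cells alive as a fusion where a potent one cannot. This is no universal rule, so make the fallback a screen:

1. Add selective, attenuated variants, reaching about a hundredfold lower soluble potency.
2. Combine every ligand with CD25-derived and glycine-serine linkers of 15–26 residues.
3. Withdraw cytokine, keeping fed and starved controls, and measure phospho-STAT5 at 15–18 hours after transduction and on day three.
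4. Divide the GFP-positive fraction on day five by that on day one.
5. Confirm the highest scorer by Bcl-2 and dye dilution, and use it for the suppression assays.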